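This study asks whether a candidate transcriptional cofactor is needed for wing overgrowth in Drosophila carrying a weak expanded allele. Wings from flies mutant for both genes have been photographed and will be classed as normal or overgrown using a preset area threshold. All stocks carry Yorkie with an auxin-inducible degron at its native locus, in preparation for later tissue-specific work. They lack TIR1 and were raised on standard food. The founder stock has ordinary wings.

The analysis will treat tagged Yorkie as a third mutation. Attaching a degron can by itself reduce abundance by about an order of magnitude. Since Expanded restrains Yorkie, a reduction that spares ordinary wings could still prevent overgrowth. Holding the tag constant would therefore leave the cofactor's role unresolved. Whether this particular fusion is affected is unknown and will be tested.

We will quantify Yorkie in age-matched tagged and untagged wing discs with an anti-Yorkie antibody. We will also raise eight genotypes together: control, expanded, cofactor mutant and double mutant, each with native or tagged Yorkie. Tagged expanded flies and untagged double mutants take priority.

The primary estimate is the proportion of normal wings in untagged double mutants minus that in untagged expanded flies. The same difference will be calculated for tagged flies, with independent crosses as replicates.

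A clearly positive primary estimate supports suppression by the cofactor mutation. Reduced overgrowth in tagged expanded flies identifies the tag as a suppressor, while dependence on both alleles will be reported as joint suppression. If the tag contributes, we will restore normal Yorkie levels and check that overgrowth returns.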